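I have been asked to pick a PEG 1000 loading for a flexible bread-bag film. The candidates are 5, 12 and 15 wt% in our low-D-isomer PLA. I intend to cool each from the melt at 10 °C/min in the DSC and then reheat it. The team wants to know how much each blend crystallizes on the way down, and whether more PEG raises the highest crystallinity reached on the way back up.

The natural first move is to see a cooling peak under 100 °C and an exotherm before melting, and call everything α′. But the 15 wt% blend shows both while cooling to α. I would exaggerate its cooling crystallinity by nearly a third, and could wrongly credit PEG with a higher reheating maximum. PEG does increase crystallization during cooling, but I need the right amount.

So each scan gets its own assignment. At 12 and 15 wt%, provided there is no cold-crystallization peak, I'll start with α for cooling and α′ for reheating gains. At 5 wt%, with distinct cold crystallization, I'll assume α′ for both. Of my three loadings, only 15 wt% has diffraction behind it.

I'll pull specimens after cooling and compare their X-ray (110)/(200) and (203) positions with neat PLA crystallized at 85 °C (α′) and 140 °C (α). Then I'll integrate from the melt to T (°C) along the extrapolated melt baseline. The heat per gram of PLA gets divided by 45.7 + 0.74T − 0.0011T² J/g for α, or 24.8 J/g less for α′.

I'll make the two reference specimens first and choose the loading once the patterns are in.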